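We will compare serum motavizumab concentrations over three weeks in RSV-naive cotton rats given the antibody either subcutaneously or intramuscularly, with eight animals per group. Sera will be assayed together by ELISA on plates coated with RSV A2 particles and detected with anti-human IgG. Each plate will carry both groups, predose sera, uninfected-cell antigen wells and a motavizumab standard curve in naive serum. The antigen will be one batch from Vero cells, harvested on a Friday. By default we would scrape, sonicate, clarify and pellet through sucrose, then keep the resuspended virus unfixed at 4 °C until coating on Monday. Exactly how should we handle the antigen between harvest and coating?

We first ask what has to survive the weekend. The assay needs the motavizumab epitope on the F protein, and does not need infectious virus. RSV loses infectivity readily during storage, and sonication and handling can convert prefusion F to the postfusion form. That would matter for a prefusion-specific antibody, but motavizumab binds antigenic site II, which is present in both conformations. Postfusion F is very stable, so conversion should cost us little binding.

Could we lose antigen in other ways? Proteolysis and microbial growth should be slight over three days in cold, aseptically handled material that has been pelleted away from most soluble cell contents. Some aggregation or adsorption to the tube may occur, but we have one batch, mixed before coating, and each plate carries both groups and its own standard curve. A modest loss would therefore affect standards and samples alike, without creating a difference between injection routes. A gross loss would be obvious from the curve.

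Residual Vero material could raise background, which the uninfected-cell antigen wells and predose sera will reveal. The rats are RSV-naive, so we expect no endogenous anti-F antibodies competing for the coat, and the standards in naive serum account for the matrix.

The alternatives offer us little. Fixation could modify the epitope, including its lysines, while freezing adds a thaw and possibly a stabiliser to protect properties we don't need.

The weekend hold poses very little risk to this comparison, so we keep the default. On Friday we scrape, sonicate, clarify and pellet through sucrose, resuspend in the usual sterile buffer without carrier protein, and leave the preparation sealed and unfixed at 4 °C. On Monday we mix it well and coat all plates from one dilution, handling it throughout as infectious RSV.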